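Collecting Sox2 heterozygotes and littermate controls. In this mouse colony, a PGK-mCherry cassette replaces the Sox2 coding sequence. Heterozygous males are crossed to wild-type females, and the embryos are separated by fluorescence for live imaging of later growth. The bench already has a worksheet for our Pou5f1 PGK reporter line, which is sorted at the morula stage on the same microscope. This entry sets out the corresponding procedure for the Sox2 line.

1. Plan to sort at about embryonic day 4.5. A PGK cassette can become visible when its host gene turns on strongly in the embryo. That happens around the 8-cell stage at Pou5f1 but only in blastocysts at Sox2, so the morula worksheet does not transfer.
2. Disregard maternal SOX2 and trace early transcripts when choosing the time. Neither shows that the paternal locus is strongly active.
3. Calculate the expected red fraction as 0.5 times the fraction of carriers detectable. In morulae this will be close to zero, so about half of any dark "controls" would be heterozygotes.
4. On first use, track single embryos beside known noncarriers and genotype them afterwards. Host timing is a starting prediction drawn from only two loci, and clean separation may come later than the first faint signal.
5. Accept a sort when the groups are distinct and about half are red. A persistent shortfall suggests carriers among the controls.
6. Immunostain samples of both pools for SOX2 to check protein status. Heterozygotes retain a working allele, so staining cannot replace genotyping.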